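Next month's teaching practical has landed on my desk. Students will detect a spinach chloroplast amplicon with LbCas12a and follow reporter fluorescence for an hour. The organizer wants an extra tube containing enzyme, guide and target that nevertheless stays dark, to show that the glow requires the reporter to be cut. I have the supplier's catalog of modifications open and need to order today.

My instinct is phosphorothioate or 2′-O-methyl, but activated LbCas12a cuts either even when the whole strand is modified. My dark tube would gradually brighten. I will order locked nucleic acid at every nucleotide instead, since locking only some would just slow or steer the cutting.

Not every lab sees the same protection, so I will rehearse for two hours with strongly activated enzyme. The new reporter must match its no-target baseline while plain DNA lights up, and timed samples must remain full length on a urea gel.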